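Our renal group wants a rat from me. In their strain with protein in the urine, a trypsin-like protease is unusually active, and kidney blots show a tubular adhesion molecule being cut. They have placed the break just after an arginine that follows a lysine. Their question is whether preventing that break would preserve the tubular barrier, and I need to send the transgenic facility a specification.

I should specify one change, turning that arginine into glutamine, and leave the lysine as it is. My instinct is to remove both in case the enzyme slides over. However, one change may stop most of the excess cutting, and two could leave the rat effectively without the molecule. Its tubules might then leak whatever the protease did. I will reconsider if kidneys from knock-ins on the disease background still have a high ratio of cut to whole protein.

I must also warn the group that normal amounts, location and dimerization will not establish that the molecule works. We need homozygotes on a healthy background, compared with wild-type rats and rats lacking either the molecule or the protease. Survival, kidney sections and a quantitative leak assay will show where ours fall. Similarity to rats without the molecule would end the line's use for rescue. Similarity to rats without the protease would suggest that routine cutting is useful, and we would measure rescue before that deficit shows.

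My basis is a single mouse protein, where the number of substitutions was not separated from the choice of amino acid. Those comparison rats are how I find out whether it carries over.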